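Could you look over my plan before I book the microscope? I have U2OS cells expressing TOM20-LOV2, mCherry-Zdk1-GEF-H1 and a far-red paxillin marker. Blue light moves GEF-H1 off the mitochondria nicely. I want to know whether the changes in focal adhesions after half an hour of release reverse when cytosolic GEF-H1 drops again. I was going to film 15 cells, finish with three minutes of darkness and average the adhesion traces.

Your plan depends on GEF-H1 going back to mitochondria, and it may not. LOV2 reverts in tens of seconds, but rebinding also takes accessible anchors and mobile cargo. Plain TOM20-LOV2 tends to aggregate, so the cytosolic level can stay high after a normal release. Persistent adhesions would then look like memory while still being stimulated.

1. Rebuild the anchor with moxBFP between TOM20 and LOV2, with a coiled-coil linker on each side. Image moxBFP last, since exciting it activates LOV2.

2. Book time for at least 30 cells to get your 15. After long illumination, expect only about half to recover even with this anchor.

3. Start with about 3 µW near 427 nm for 30 minutes, reduce the light in three steps over 10 minutes, and allow 33 minutes of darkness. Calibrate the power against release on your microscope, and pilot the whole schedule.

4. Follow mCherry by epifluorescence, taking the minimum intensity in a region away from the nucleus and dense mitochondria. TIRF intensities can vary too much between sessions to pool.

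5. Correct for bleaching and calculate R = (F_lit − F_end)/(F_lit − F_base) for every cell, where base is before light, lit is full release and end is after darkness. A value near one means full recovery. Confirm that mitochondria regain the cargo, and look for aggregates. Leave both plateau and rate free in any decay fit.

6. Judge adhesion reversal only in cells that recapture, and state how many you left out. An overall average would blend successes and failures into an apparently uniform partial recovery.

This advice rests on one cargo in one cell line, and the benefit of the redesign has not been quantified. If a pilot with your current anchor shows complete recapture after the full exposure, you can keep it.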